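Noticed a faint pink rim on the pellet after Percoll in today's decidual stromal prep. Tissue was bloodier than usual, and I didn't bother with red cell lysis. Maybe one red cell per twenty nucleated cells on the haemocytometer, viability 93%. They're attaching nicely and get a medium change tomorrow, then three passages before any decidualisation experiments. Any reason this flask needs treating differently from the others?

No, treat it like the others. One red cell per twenty nucleated cells is trivial carryover, and it takes very few to tint a pellet. They don't attach or divide, so most will leave with tomorrow's medium change and the rest will be long gone by passage three. With 93% viability and good attachment, the prep sounds healthy.

Just rock the flask gently before aspirating tomorrow to lift any that have settled.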